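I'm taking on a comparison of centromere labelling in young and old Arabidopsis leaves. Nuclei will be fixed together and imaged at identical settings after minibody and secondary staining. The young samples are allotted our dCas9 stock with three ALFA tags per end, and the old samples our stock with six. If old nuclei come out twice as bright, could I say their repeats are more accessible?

Uneven fixation is the standard objection, but these nuclei will be fixed together.

More troubling is that the probes offer different numbers of sites to the detector. Whenever that happens, brightness mixes how much probe has bound with how much light each probe collects. Here every dCas9 in the old nuclei would carry twice the ALFA copies, so I could credit ageing with a difference built into the protein.

With these antibodies, signal scales almost proportionally from three to twelve tags. Six per end gives about double the signal of three per end, which would explain the whole supposed result. Any difference in short linkers wouldn't measurably change that. Nor is there reason to order twelve per end, which labels more weakly over a higher background. I'll use the stock with six per end for both ages, at one concentration, and measure 25 to 50 nuclei from each sample.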